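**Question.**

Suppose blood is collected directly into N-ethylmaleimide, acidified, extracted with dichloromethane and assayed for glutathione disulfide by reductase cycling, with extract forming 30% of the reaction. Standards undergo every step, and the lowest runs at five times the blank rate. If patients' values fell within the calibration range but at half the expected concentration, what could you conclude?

**Model answer.** Oxidation during handling is the familiar worry, but immediate N-ethylmaleimide prevents it.

A large share of processed sample invites a different concern, because accompanying substances can depress detection. The vaccine preservative thimerosal, for example, lowers an antibody assay's signal, possibly by damaging its proteins, so preservative-free standards can mislead. Here dichloromethane roughly halves the rate, probably by dissolving in the extract, whereas three five-volume octanol extractions preserve about 95%.

To distort a concentration, however, that slowing must spare the standards or bury the signal. These standards meet the same solvent and remain well above the blank, so the loss cancels. Conclude that the concentrations are lower than expected, and report them as calibrated, keeping dichloromethane and applying no correction.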